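Anyone counting viral DNA in T cell chromosomes might reasonably think that waiting a week does no harm, since inserted copies are inherited. But cells expressing the viral genes are probably outgrown, while silent copies persist. The late count can even hide a drug's effect on insertion.

Now take a diploid yeast with both copies of a gene deleted. Every recovered clone can also have become genetically uniform along much of a chromosome pair, possibly because nothing else survives. The gene looks dispensable, though you have tested it only in altered survivors.

Each time, growth seems to have chosen which cells you get to see.

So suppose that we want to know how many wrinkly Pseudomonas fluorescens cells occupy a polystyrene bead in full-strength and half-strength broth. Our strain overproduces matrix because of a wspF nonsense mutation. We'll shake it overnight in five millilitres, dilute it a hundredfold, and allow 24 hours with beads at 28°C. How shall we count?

Once again we are multiplying cells that carry a load, and any that drop it stand to win. Matrix is our counterpart of viral expression, and a suppressor mutation would be the yeast's second change. Count everything together and we overestimate wrinkly cells, perhaps unequally in the two broths. Testing for the wspF mutation won't help, because suppressors keep it.

What no analogy tells you is the speed. Those two days can make 20–40% of colonies smooth, probably by suppression, even among attached cells. Take that as a rough guide, and count by colony form. Start three cultures from separate wrinkly colonies, break up clumps, and plate each inoculum and each bead harvest. For both broths, report wrinkly count, total count and smooth fraction.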